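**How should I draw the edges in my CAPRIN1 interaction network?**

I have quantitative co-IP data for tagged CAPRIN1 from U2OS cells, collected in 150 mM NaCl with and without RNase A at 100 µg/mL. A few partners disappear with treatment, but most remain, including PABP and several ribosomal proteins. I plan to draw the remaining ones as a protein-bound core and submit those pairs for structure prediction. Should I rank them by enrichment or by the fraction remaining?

Repeat the digestion at 150, 450 and 600 mM NaCl, with a no-RNase sample at each, before ranking anything. Your core could contain proteins joined only by RNA that the enzyme failed to reach. Some mRNPs resist that dose in ordinary buffer, apparently through compaction that high salt relaxes. Neither ranking would reveal this, and you could end up modeling interfaces that don't exist. Evidence on how widely it happens is thin, so let your own samples decide.

Adjust the salt before adding enzyme, keep incubations and washes uniform, and aim for four independent repeats. Score each edge as (partner/CAPRIN1 after digestion) ÷ (partner/CAPRIN1 in the same-salt control), relying most on the saltiest condition whose control retains the partner.

Draw an RNA-mediated edge wherever digestion lowers the score, including for the partners you have already released. Leave those removed by salt alone unclassified, pending an intermediate concentration. Send partners scoring near one throughout for prediction, remembering that another protein could connect them. If PABP is among them, try RNase I first, as poly(A) is a poor substrate for RNase A.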